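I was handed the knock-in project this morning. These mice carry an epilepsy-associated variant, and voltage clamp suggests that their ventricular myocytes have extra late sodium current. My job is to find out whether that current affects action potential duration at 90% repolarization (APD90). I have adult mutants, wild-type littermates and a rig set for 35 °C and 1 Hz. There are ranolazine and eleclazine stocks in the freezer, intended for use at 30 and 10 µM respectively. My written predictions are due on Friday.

My first instinct is to write that both drugs shorten APD90 in mutants and leave littermates alone. Neither half holds up.

Ranolazine at 30 µM lengthens mouse APD90 despite reducing late current. I can't argue that away by noting how little IKr mice have, because that disposes of only one potassium current. Something else is presumably being hit. I'll predict prolongation and won't let that arm decide the question.

Eleclazine is more selective, so it carries the test. I'll predict shortening in both genotypes, since normal cells seem to have enough late current to matter. That means the littermates need the drug too.

For each cell I'll take the change in APD90, divide by baseline and multiply by 100. I also need vehicle runs on the same clock, and voltage clamp confirmation of block at both working concentrations. Confirmed block with opposite APD90 shifts would implicate ranolazine's other targets.

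The evidence behind these predictions is slim, so Friday's version will give directions only. Pilot recordings can supply the sizes.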